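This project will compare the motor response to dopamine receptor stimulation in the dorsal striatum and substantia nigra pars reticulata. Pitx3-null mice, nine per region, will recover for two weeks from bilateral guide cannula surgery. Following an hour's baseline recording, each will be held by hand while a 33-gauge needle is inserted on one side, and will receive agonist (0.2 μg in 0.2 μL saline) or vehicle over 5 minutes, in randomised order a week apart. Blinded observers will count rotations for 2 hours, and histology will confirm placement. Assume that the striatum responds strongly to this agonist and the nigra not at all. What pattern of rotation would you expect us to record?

The notable detail is that an awake mouse is restrained and injected on only one side, so handling, needle injury or fluid pressure could provoke turning without any drug. To mislead, however, that turning would have to be substantial and confined to agonist sessions. Each mouse receives the same restraint, needle and volume with vehicle, and randomised order balances any effect of a second insertion. Delivery is also gentle, at 0.04 μL per minute through a fine needle. Any disturbance should be brief and shared by both treatments, so the comparison is sound.

Pitx3-null mice lack most dopamine input to the dorsal striatum, leaving its receptors supersensitive. Stimulating one side should therefore produce vigorous contralateral rotation, away from the infusion, probably beginning within minutes and subsiding as the drug clears. Striatal vehicle sessions should yield only a few turns with little directional preference. In the nigral group, agonist and vehicle should both give similarly low counts. The expected result is a large agonist-minus-vehicle difference in the striatum and essentially none in the nigra.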